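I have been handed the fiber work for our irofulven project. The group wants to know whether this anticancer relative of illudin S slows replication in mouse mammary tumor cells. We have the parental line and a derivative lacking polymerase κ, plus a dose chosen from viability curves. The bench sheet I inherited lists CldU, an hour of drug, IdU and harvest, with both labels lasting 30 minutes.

I must put a drug-free wait between washout and IdU, starting from about three hours, while keeping CldU ahead of treatment. Irofulven also needs reductive activation, so the inherited schedule could finish before much slowing appears.

I am borrowing that interval from illudin S in human cells, so I'll pilot zero, one and three hours, each with matching vehicle dishes, and keep the shortest that clearly separates our two lines. I can live without adjoining colors if it lets me see the effect. My readout will be the median of all IdU tracks over the median of all CldU tracks.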